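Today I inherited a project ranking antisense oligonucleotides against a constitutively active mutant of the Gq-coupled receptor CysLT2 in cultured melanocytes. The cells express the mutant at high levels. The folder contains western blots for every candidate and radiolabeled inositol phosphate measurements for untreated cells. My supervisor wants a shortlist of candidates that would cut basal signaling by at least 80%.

These counts arise when receptor activates Gq, phospholipase C cleaves labeled lipid, and lithium traps the products. If a little receptor nearly saturates any step, the rest adds little signal, even without ligand. Shortlisting everything with 80% protein loss could therefore pass many inadequate candidates.

With US28, another highly active receptor, I would expect about half the signal to survive 90% depletion, and substantial activity could outlast the band itself. I cannot assume those numbers transfer, so I need a calibration.

I will titrate one potent oligonucleotide and determine the protein fraction, R, against a lysate dilution series. In parallel wells, I will divide inositol phosphate counts by total incorporated label and compute S = (treated − background)/(untreated − background), taking background from receptor-knockout melanocytes. From the plot of S against R, I will read off where S reaches 0.2.

That might take around 99% depletion or more. If it lies below what my blot can detect, I will have to rank the best candidates by assaying their signaling directly.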